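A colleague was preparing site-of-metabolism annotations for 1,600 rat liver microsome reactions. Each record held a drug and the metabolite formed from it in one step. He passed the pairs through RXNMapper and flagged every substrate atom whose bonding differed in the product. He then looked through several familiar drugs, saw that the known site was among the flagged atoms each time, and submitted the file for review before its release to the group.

The check used here cannot reveal extra labels, and those are the main risk. With co-reactants missing, a hydroxylated product contains an oxygen of unstated origin. RXNMapper can take it from an existing carbonyl, flagging that group along with the true site. Such borrowing probably explains why about a third of its annotations can be only partly right, roughly triple the share for maximum common substructure (MCS) alignment.

The file should be rebuilt from MCS. LocalMapper would also be reasonable, as the weakness is not shared by all learned mappers. Support for this ordering is limited to one database, so he should score the alternatives against expert labels, reporting exact, partial and neighbour-only fractions individually. Partial matches should be examined for substrate atoms that have migrated into an added group.

Because experts mark where a reaction begins, the alignment then needs the following treatment.

1. Normalise charges and tautomers, count heavy atoms, and test whether either molecule contains the other.
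2. If the drug sits intact within a bigger product, select atoms with a new neighbour. Carnitine conjugation belongs to the carboxyl carbon. Screen for glutathione beforehand, as it can alter bond orders, and select the atom bonded to its sulfur.
3. If the product is a fragment of the drug, select the carbon leaving at the cut. When a heteroatom leaves, select the neighbour left behind. For ester hydrolysis, choose the carbonyl carbon, or an inorganic ester's phosphorus or sulfur.
4. Class everything else as complex. Select the halogen-bearing carbon in oxidative dehalogenation. With matching skeletons, select atoms changing hydrogen count or charge. Failing that, relax the MCS and select altered environments. Epoxide hydrolysis takes both carbons, and lactone hydrolysis takes the carbonyl carbon.
5. Extend labels to symmetry-equivalent atoms and note the rule responsible.

Before release, he should verify n = 1.96²p(1−p)/e² random records, about 140 for accuracy p = 0.9 and margin e = 0.05. Complex reactions deserve most further review. Any chiral inversions or multiple transformations need manual annotation.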